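A fly physiologist would naturally assume that the longer fat export from the gut is blocked, the more fat piles up. Block the trafficking protein dynamin in larvae, and droplets do accumulate within hours. After a day, though, they are scarce, possibly because uptake fails too.

Stem cell biologists meet something similar when screening for genes that drive differentiation. Potent genes act within a day, but their cells then divide slowly and die more often, so a late harvest loses the best hits. In both cases, waiting erases a real effect.

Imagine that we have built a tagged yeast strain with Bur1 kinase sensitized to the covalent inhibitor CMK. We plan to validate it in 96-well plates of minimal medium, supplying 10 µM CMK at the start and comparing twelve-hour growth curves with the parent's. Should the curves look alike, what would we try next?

Notice that we perturb once and then give the system hours to change. Inhibition may come and go like the droplets, leaving our curves, like the late harvest, with little trace of it. The mechanism is probably different: yeast keep making kinase as free drug is lost. But Bur1 activity can start returning within about one cell cycle, and we might discard a good strain.

Even 50 µM can fail in liquid, so I would change the format. Spot matched threefold dilutions of both strains on YPD agar with 10 µM CMK, and on DMSO control plates. Give them two to three days at 30°C. A good strain should grow poorly or not at all on CMK, while its parent is unaffected. Since other labs report mixed results, also test for fading directly: add 20 µM to a log-phase culture and blot Rpb1 linker phosphorylation at 0, 15, 60 and 90 minutes.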